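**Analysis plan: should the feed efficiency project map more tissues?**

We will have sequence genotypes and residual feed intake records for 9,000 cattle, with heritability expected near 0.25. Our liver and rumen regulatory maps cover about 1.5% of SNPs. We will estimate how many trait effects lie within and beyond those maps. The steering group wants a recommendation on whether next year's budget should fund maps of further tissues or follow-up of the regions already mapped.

The straightforward analysis would fit BayesRC and recommend new tissues if most effects fell beyond the maps. That rule could spend the budget chasing signal that is not there. In simulated cattle traits of similar heritability, a small class containing every causal variant can receive a third or fewer of the fitted effects, leaving thousands of tiny ones outside while the total looks right. Our recommendation will therefore rest on comparison with traits whose causal variants we choose.

**Real fit.** We will tabulate mean counts for each class and mixture component and calculate non-zero rates per SNP, treating their ratio as a possibly understated measure of enrichment.

**Complete-map reference.** This is the decisive stage. Using the same 9,000 genotypes, we will simulate traits at the estimated heritability with every causal variant inside the maps. We will use 1,000, 2,000 and 4,000 causal variants, with several replicates and plausible effect-size distributions for each. All will be fitted with the settings used for the real trait.

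**Incomplete-map scenarios.** We will repeat this with 10%, 25%, 50% and 75% of causal variants outside.

**Comparison.** We will set the real outside counts against each scenario's range, component by component. The steering group will see every scenario that reproduces them. We will neither credit nor dismiss the outside effects, or their variance, before this stage.

**Recommendation.** If the real outside count is far above the complete-map reference, we will treat the excess as possible unmapped signal and recommend a pilot in further tissues. If it lies within the reference range, it demonstrates neither gaps nor completeness. We will then advise the group to allocate the budget on cost and independent biological evidence, without citing the outside count for either option.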